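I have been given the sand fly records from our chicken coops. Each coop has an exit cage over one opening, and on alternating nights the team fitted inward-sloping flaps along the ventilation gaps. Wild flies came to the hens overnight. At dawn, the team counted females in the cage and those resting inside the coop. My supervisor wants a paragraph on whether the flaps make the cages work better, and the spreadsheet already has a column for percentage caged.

That column is tempting, but the flies arrive through the very gaps we covered. If cage and coop counts start equal and the coop count drops by a little over half, the percentage climbs about 20 points without one extra fly caged.

So I need three numbers per coop-night: cage, coop and total. For each, I will estimate the ratio of flaps to no flaps with a confidence interval, allowing for coop, host birds and date. The cage ratio answers my supervisor. Dividing the pooled cage ratio by the pooled coop ratio gives the odds ratio for being caged and shows me which count moved it.

Should the cage catch rise while the total holds or grows, I can suggest that flies were redirected. Should it stay level or drop while the coop count falls, I will write that fewer flies were found indoors and better capture was not shown. Reduced entry would remain only a possibility, since nobody counted arrivals.

This caution comes from thin mosquito evidence on which labs disagree. It may not carry over to sand flies, so our own counts must be the check.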